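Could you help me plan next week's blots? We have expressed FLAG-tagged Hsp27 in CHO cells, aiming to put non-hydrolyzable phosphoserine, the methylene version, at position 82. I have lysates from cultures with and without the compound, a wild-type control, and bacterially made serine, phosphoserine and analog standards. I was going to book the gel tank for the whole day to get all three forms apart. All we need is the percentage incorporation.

Plan on roughly 100–120 minutes at 25 mA with an 8% Phos-tag gel. Whatever its pKa suggests, the analog can be the slowest form by a wide margin, and waiting for serine and phosphoserine to part risks smearing away your signal. Leave those together.

Use your standards to pick the earliest clean separation, as the spacing may differ for Hsp27. Blot the resolving gel from top to bottom. Identify the high, compound-dependent band using the analog standard, checking the wild-type lane for native phosphoforms. Report its intensity as a percentage of the lane's total Hsp27 signal.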